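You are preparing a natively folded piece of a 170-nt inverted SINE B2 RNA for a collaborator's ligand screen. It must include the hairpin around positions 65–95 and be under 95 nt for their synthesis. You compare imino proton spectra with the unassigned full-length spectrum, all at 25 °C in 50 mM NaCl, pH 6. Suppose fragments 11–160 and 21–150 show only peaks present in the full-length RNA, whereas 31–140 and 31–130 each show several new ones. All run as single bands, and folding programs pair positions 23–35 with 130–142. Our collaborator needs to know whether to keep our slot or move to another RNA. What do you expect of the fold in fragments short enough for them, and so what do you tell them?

Your two longer fragments keep both strands of the predicted helix between 23–35 and 130–142, and neither shows new peaks. The two that change both cut into it. Fragment 31–140 keeps at most about five of those pairs and strands several nucleotides on the 3′ side, while 31–130 leaves 31–35 essentially without partners.

Those cuts both remove a helix and release sequence that is free to pair elsewhere. New imino peaks are just what you might see if the leftover strands found new partners or rearranged the neighboring stem. The trouble therefore need not worsen as you shorten the RNA, because a deeper cut can remove the sequence responsible.

The alternative is that the hairpin needs the outer helix or a distant contact in order to fold. With an unassigned spectrum you cannot exclude that, but nothing places the new peaks within 65–95 either. That hairpin lies some thirty nucleotides from the damaged helix on each side, and hairpins usually form through their own local pairing. Dependence on tertiary packing is also less likely in 50 mM NaCl without magnesium.

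Degradation or mixed transcript lengths seem poor explanations given the single bands. Those bands do not rule out dimers at NMR concentration, but pairing between leftover strands would call for the same remedy. Low pH can favor protonated pairs and reveal otherwise exchanging iminos, yet all your samples share that buffer, so it cannot by itself explain where the change begins.

I would tell your collaborator to keep the slot. I expect a fragment of roughly 60–100, with its ends adjusted to close on a predicted base-paired stem, to recover the native hairpin, since it contains neither half of the broken helix. Before they synthesize it, make that one fragment and overlay its imino spectrum on the full-length one under the same conditions. Look for a stem's worth of matching peaks, allowing for a shifted signal or two from the new end. I am reasonably confident, enough to hold the booking, but describe the fold to them as expected until that overlay is in hand.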